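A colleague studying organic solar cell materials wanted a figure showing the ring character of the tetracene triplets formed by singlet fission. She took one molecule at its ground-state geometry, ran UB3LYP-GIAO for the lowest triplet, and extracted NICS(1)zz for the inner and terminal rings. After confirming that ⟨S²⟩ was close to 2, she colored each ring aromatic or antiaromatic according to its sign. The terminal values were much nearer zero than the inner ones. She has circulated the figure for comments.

The terminal rings need another calculation before they are colored. UB3LYP makes the triplets of smaller acenes look too antiaromatic, by something like 10–30 ppm compared with full π-space CASSCF, and a good ⟨S²⟩ offers no protection. A strongly positive ring should keep its label, but the sign of a small value may depend on the method.

CASSCF-GIAO would be the first choice, although tetracene needs eighteen electrons in eighteen orbitals, which is probably unaffordable. She should instead run UHF-GIAO without changing the geometry or basis, because UHF generally leans the opposite way. From both jobs, she should take the orbital −σzz at 1 Å above each ring center. Labels that agree can stay. Rings with modest values on either side of zero need a third color, for probably nonaromatic, with both numbers printed. Isotropic NICS(0) and NICS(1) near zero would support that reading.

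The two results do not strictly bracket the answer. The bias is also poorly established at this size and may be smaller, so she should not subtract a fixed amount.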